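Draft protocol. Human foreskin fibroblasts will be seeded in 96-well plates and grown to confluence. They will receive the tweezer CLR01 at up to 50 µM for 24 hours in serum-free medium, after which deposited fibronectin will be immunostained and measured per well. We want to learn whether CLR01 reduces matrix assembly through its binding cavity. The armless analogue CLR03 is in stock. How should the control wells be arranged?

Comments. A control made by removing a binding part is still a substance with properties of its own. If these shift the measurement in the treatment's direction, the comparison loses real signal. For example, particles stripped of their envelope protein can cling to bacteria, probably through sugars, so using them as a blank understates specific capture.

Here, an analogue that injured cells could reduce fibronectin deposition, and a cavity-dependent effect would look nonspecific. CLR03 does lower MTT viability above 16.7 µM in these conditions, whereas CLR01 does not up to 50 µM. The onset is poorly defined, so add these steps.

1. Titrate both compounds at the assay's density, medium and duration, including several doses between 15 and 50 µM. Measure MTT and count nuclei.
2. Set each compound's ceiling at 90% of vehicle viability.
3. Match doses below both ceilings, for example 5 and 15 µM, and confirm that CLR03 resembles vehicle in cell number and fibronectin.
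4. Compare higher CLR01 doses with vehicle, monitoring viability. For effects seen only there, state that cavity dependence is untested.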